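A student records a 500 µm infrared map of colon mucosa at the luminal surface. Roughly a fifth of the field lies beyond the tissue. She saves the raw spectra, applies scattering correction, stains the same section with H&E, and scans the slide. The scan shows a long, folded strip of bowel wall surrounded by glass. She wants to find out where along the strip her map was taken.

The telling detail is the long tissue border, which supplies many candidate windows containing both glass and tissue.

**1. Why might clustering and maximizing mutual information (MI) misplace her map?**

MI measures how well labels predict each other, whatever they mean. A mucosal cluster lying consistently on glass therefore earns credit. True agreement between spectral and stain clusters can be weak, so a wrong border window may win. A separate background class is insufficient, because nothing in MI requires the two background classes to coincide.

**2. What should she compute instead?**

She first labels background 0 in both images. For the map, she thresholds integrated raw absorbance, because scattering correction normalizes spectra and disguises empty pixels. For the scan, she estimates the glass color, subtracts it in optical density space, and marks near-white pixels. After matching pixel sizes, she clusters the foreground by k-means into eight spectral and ten stain classes.

At each position, she tabulates joint label frequencies and calculates MI, background included. With b as the fraction that is background in both images and m as the fraction that is background in just one, she maximizes restricted mutual information:

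RMI = MI + m·log(1−α) + b·log(1 + αm/b).

She uses base 2 throughout and sets the last term to zero when b = 0. Starting at α = 0.25 costs at most 0.42m bits, while any tissue cluster remains free to match any other.

If rotation or scaling makes this slow, she scores a coarse grid and repeatedly halves its spacing near the best candidates, leaving the images unchanged. Registering the map against itself gives the peak widths that set each initial spacing.

**3. When should she believe the answer?**

Crypts should coincide in the overlay, m should be small, and the position should persist with different cluster counts and α between 0.2 and 0.4. Evidence isolating the penalty's benefit is thin, but she can see its effect here by rerunning with α = 0.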